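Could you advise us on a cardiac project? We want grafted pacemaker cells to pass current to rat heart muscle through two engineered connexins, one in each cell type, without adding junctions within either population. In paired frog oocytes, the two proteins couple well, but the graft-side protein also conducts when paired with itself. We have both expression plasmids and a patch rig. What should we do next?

The usual response is to redesign that protein, but this could waste a usable construct, because self-coupling in oocytes may be undetectable in mammalian cells. The evidence is thin, so check yours directly. In mammalian cells lacking Cx43 and Cx45, confirm membrane localization, then dual patch about ten pairs each of the intended combination, both self-pairings and untransfected controls. Keep the design if only the intended combination adds current and the uncertainty excludes leakage that would matter to the graft. Redesign if self-coupling persists in those cells.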